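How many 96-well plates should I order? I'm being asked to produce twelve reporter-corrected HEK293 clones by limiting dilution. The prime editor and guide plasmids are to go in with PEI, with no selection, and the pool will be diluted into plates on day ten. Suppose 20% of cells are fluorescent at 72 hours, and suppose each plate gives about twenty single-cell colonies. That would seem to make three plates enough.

I must base the plate count on the edited fraction on day ten, when I actually seed. In unselected HEK293 reporter pools, that fraction sinks well below its 72-hour value, especially after PEI. The edit itself stays put, but the transfected cells get outnumbered, likely because of delivery toxicity. Three plates would probably leave me short.

The calculation is plates = clones wanted ÷ (single-cell colonies per plate × edited fraction at seeding). For me, that is 12 ÷ (20 × f). If f were 0.15, I'd need four plates, and if it were 0.05, twelve. Those are just trial inputs, and the formula gives only an average yield, so I want spares.

I can improve f by transfecting with TransIT-LT1 instead, which gives more editing and a smaller loss than PEI. Some loss will remain, so I'll read replicate cultures at 72 hours and on day ten. A gap beyond replicate scatter confirms that the early estimate was inflated.

I'll order a full case, measure f on the morning of dilution, and unwrap as many plates as that number calls for, plus extras.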